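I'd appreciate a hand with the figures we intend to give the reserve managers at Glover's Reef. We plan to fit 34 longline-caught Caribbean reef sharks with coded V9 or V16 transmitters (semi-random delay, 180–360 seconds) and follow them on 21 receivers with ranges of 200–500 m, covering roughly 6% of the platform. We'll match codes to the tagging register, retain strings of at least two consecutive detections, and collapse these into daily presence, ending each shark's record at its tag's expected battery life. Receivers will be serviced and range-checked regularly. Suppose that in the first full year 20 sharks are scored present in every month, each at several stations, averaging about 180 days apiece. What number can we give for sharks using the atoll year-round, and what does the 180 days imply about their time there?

The count depends on whether those monthly records are real. Overlapping transmissions can occasionally be decoded as another valid code, but collisions usually just lose both signals. Your tags transmit for a few seconds every three to six minutes, and their semi-random delays stop them from colliding repeatedly in step. To pass your filter, an error would have to produce the same registered code twice in succession. To invent a year-round shark, that would have to recur across months and stations. With records averaging 180 days, a rare false day will not materially change either figure.

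The 180 days needs to be read against your coverage. The receivers listen to only about 6% of the platform, so a shark can spend a whole day at the atoll unheard, and your filter also discards some real, brief passes. Undetected days therefore need not be days away, although monthly presence does allow for short trips elsewhere. Likewise, the other 14 sharks could include residents living between receivers, as well as animals that left, died or lost their tags.

You can tell the managers that at least 20 of the 34 tagged sharks, about 59%, used Glover's Reef year-round, meaning in every month of that year. Those sharks were detected there on about half of all days on average, which is a minimum for days present, and the true figure is probably considerably higher.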